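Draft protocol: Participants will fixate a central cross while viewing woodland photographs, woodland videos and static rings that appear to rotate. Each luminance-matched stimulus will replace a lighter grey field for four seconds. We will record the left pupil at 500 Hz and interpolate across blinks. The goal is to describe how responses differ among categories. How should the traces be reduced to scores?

Comments: You are summarising a provoked response that need not hold steady. Wherever a system pulls back after being pushed, a late summary mostly describes the return. In inflamed mouse skin, the antioxidant tempol lowers a marker of protein damage within half an hour, yet next-day samples show no reduction, possibly because newly damaged protein accumulates once the drug clears.

Here each stimulus is a dose, and the rings can produce a constriction that is already reversing after about a second. The customary removal of the first second or two as light reflex could leave you reporting only dilation. Category differences can emerge at 350–500 ms, so please specify the following.

1. Score mean baseline-corrected diameter across all four seconds in every condition.
2. Fit slopes over roughly 400–650 ms, confirming that interval in a pilot, and compare them within participants.
3. Report separate means for 0–2 and 2–4 seconds, with the full traces.
4. Add non-illusory rings of similar luminance, colour, contrast and spatial frequency, and collect motion ratings after recording. Attribute a dip to perception only if these controls support it.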